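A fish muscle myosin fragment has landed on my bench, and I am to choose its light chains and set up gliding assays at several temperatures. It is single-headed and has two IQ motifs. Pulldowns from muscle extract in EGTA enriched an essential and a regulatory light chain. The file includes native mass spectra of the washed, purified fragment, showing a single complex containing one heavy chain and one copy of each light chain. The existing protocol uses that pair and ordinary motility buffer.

I would doubt a pulldown's list if washing might have left some IQ motifs empty. That happens when a tight chain stays on one site while a faster-dissociating partner, often calmodulin, leaves its neighbors. It would call for a parallel pulldown in calcium and titrations of chains back into the motility assay.

Here the spectra account for the whole neck. There are two motifs and two identified chains, one copy of each, on material that has already been washed and purified. No site is left over for a lost partner. The pair also came from the muscle itself, and it is the normal complement for a muscle myosin.

I'll therefore use the essential and regulatory chains and follow the existing protocol, without a calmodulin supplement or another partner search. Next I'll attach the fragment to the coverslip, block the surface, and add labeled actin and ATP. I'll let each chamber reach its set temperature before recording, then compare filament speeds across independent preparations.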